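Does a group's average describe its members? Yeast researchers catalogue certain transcripts as accumulating when a nuclease is removed, yet some entries don't, possibly because they were misclassified. That minority produces a dip in the averaged chromatin profile which confirmed members lack. Whenever unlike members are merged, the result can misrepresent them.

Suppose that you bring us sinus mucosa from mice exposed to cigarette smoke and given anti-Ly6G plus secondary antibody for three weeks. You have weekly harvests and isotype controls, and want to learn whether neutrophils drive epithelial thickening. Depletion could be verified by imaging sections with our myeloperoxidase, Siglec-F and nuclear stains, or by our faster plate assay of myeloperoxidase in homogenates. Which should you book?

The homogenate is the averaged catalogue, and the neutrophil subsets are its unlike entries. If one subset disappeared while another remained, the plate would show a moderate decline, and you might assume that all neutrophils were equally affected. The yeast remedy needs adapting, however: neither subset is an impostor, so neither should be discarded.

We recommend imaging. In nasal mucosa, prolonged treatment can reduce Siglec-F+ neutrophils more consistently than Siglec-F− neutrophils. The cause is unknown and results from different labs are mixed, so for smoke-exposed sinuses this is a possibility to test. Identify neutrophils by myeloperoxidase and nuclear shape, since eosinophils also carry Siglec-F, and validate that scoring against flow cytometry with intracellular Ly6G. Count Siglec-F+ and Siglec-F− neutrophils per unit area at each harvest, and report each against its time-matched control. If thickening is unchanged, any subset that remained is still a candidate.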